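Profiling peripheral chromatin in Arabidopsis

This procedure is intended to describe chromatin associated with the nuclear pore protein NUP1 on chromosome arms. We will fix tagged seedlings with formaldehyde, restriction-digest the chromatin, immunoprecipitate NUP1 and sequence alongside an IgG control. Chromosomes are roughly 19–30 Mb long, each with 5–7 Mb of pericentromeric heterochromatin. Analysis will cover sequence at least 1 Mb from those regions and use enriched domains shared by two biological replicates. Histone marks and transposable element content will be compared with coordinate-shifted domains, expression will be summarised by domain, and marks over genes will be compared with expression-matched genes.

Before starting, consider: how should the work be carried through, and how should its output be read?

The main thing to weigh is whether your arms are really free of pericentromeric influence. Heterochromatin fades gradually, and chromocentres tend to be peripheral, so leftover flanks could make NUP1 domains look rich in transposons and silencing marks merely through position. However, you already exclude 5–7 Mb per chromosome plus 1 Mb on each side, by which point Arabidopsis sequence is mostly ordinary gene-rich arm. Roughly 80 Mb remains, of which the next megabase on each side makes up only about an eighth. Your domains would have to crowd into that fraction to drive the result, which is unlikely and would be obvious on a chromosome plot. Modest coordinate shifts also preserve broad position, so any gentle gradient appears in the comparison domains too.

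Another possibility is that repressive marks simply reflect low expression of the genes in these domains. Your expression-matched comparison addresses that directly.

I would go ahead as designed. Keep fragmentation gentle after digestion, call broad NUP1-over-IgG domains in each replicate, and retain the shared ones. Fix the pericentromeric boundaries beforehand, and keep shifted domains the same size and within the eligible arm sequence. Then compare marks, transposon content and expression as planned.

Read the output as a description of arm chromatin preferentially near NUP1, averaged over seedling cell types. If the domains are richer in transposons or repressive marks and less expressed, you can report those as features of NUP1-associated arm chromatin. Differences that persist against expression-matched genes go beyond what transcription level explains, although they do not show that peripheral position causes them.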